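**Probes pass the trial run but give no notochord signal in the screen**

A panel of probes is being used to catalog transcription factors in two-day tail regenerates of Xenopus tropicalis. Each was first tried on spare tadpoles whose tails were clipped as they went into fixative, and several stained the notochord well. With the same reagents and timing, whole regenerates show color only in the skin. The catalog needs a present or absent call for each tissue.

The trial tails had open ends, whereas the regenerates are covered by wound epithelium. The protocol was thus validated on unusually accessible notochords and may miss sealed ones. Skin staining says nothing about entry into deeper tissue.

**Remedy.** Repeat the optimization using two-day regenerates. Increase proteinase K exposure to 15 minutes, beginning with 10 µg/mL at room temperature and easing off if the blastema or its covering erodes. Hold each wash in PBS with 0.2% Tween for 10 minutes. Continue BM Purple development, with levamisole, for approximately 24 hours. Abundant targets or rising sense background warrant an earlier stop. Retain clipped tails as positive controls under both schedules, without using their color as the endpoint.

**Verification.** Clean sense controls cannot exclude failed penetration. Open some regenerates after fixation, and hybridize sections before entering "absent." Sectioning previously stained tails will not answer the question.

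**Caution.** Experience with these durations covers very few genes, so check them for each probe. Avoid ranking expression in open and healed tails by shade.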